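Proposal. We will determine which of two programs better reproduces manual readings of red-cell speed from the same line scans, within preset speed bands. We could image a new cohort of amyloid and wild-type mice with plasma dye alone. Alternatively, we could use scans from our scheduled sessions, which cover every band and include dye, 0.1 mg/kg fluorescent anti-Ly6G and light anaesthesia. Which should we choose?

Review. The scheduled sessions put a probe on cells that influence the measured quantity. Probes can change living systems, which misleads whenever the result is presented as the untouched state.

Even this non-depleting dose of anti-Ly6G can raise cerebral flow in amyloid mice but not wild-types, probably by reducing neutrophil adhesion. Laboratories disagree, so anyone estimating the disease deficit should check flow before and after injection.

Your question, though, concerns agreement between readings of one recording. If the antibody speeds up a capillary, both programs and the human reader see that same faster flow, and every speed band is still represented. The rescue may well occur without affecting which program wins. Use the scheduled sessions, label as usual, and compare errors within each band.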